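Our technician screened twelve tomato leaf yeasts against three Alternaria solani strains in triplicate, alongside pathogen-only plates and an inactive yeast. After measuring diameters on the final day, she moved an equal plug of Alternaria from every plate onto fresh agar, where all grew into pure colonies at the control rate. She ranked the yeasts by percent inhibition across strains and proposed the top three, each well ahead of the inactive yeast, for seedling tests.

Her ranking is sound. Colony size misleads when some candidates kill the pathogen and others only delay it, because a killer can sit unnoticed low in the table. Here the Alternaria from every pairing grew normally once moved, in all three strains, so there is no difference in survival for the ranking to hide. Inhibition, calculated as 100 × (control diameter − coculture diameter)/control diameter, is the right basis for choosing. Her three picks also outperform the inactive neighbor. They can go on to seedlings after the usual identity and safety checks.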